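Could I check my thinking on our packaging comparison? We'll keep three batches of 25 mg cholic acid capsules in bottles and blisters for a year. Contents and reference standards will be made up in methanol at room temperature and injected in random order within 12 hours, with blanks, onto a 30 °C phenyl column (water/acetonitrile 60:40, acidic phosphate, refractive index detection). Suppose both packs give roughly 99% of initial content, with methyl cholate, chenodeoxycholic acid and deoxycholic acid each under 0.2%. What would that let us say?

Methanol makes me pause, since cholic acid could esterify while the vials wait, and methyl cholate is one of your impurities. But that reaction needs a strong acid catalyst or prolonged heating to get far, so 12 hours at room temperature should produce next to none. The acidic eluent is mostly water and meets the sample only during the run. Any conversion would also raise methyl cholate, so it couldn't explain your low figure, and random injection order keeps waiting time from favouring either pack.

You could say that the capsules are chemically stable for a year under your storage conditions, with no meaningful difference between bottles and blisters in content or these three impurities.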